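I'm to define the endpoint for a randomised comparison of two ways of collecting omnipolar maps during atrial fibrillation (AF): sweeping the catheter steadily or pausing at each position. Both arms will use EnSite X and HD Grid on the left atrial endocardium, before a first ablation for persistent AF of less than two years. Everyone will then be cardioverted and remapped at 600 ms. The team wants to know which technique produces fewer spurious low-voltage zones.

Everything hangs on what I count as spurious. The easy definition is any AF zone absent from the paced map. But voltage in those zones varies with rate, and roughly nine out of ten are low again at 250 ms. I would be charging the techniques with about two errors per patient that are really reproducible zones. Randomisation won't rescue that, because a technique that found more of those zones would simply look worse.

So I need two bipolar reference maps in both arms, at 600 and 250 ms, after cardioversion and before any lesion. I'll require the same catheter, settings and pacing site for the pair, and accept only beats captured 1:1. About 7,500 points per map is a workable target.

For processing, I'll trim off the pulmonary veins and mitral annulus and pair points lying under 3 mm apart along the surface. Low will mean below 0.5 mV. I must write down the overlap needed for a match now, as the fast map will be low over some two-fifths of its area and will overlap some zones by luck.

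Each AF zone then gets one label. If it is low at 600 ms, it is fixed. If it is normal there but low at 250 ms, it is functional, by which I mean rate-dependent, with no claim of fibrosis. If it is normal on both, it is unconfirmed. A vanished zone in someone who loses capture or goes back into AF at 250 ms is probably functional but untested.

In the first few participants, I'll match vanished zones to sites with normal AF voltage and similar voltage at 600 ms. If fast pacing mainly turns the zones low, the labels stand. If both drop equally, I'll suspect a general rate effect and revisit the threshold. If the zones stay normal, they remain unconfirmed while I check contact, registration and another pacing direction.

My endpoint will be unconfirmed zones per patient, with the other categories tabulated separately for each arm.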